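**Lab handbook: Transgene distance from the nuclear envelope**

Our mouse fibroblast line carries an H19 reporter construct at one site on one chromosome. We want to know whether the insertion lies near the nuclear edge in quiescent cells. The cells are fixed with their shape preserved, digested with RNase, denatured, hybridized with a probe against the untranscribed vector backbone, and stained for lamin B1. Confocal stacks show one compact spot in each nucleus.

Measure directly from the spot. A lone focus needs checking against its locus when the probe detects RNA, which can accumulate away from its gene. This probe detects the inserted DNA itself.

1. Find the spot's centre in three dimensions, because projections lose depth.
2. Segment the lamin signal, because it defines the nuclear boundary.
3. Calculate the shortest distance to that surface in micrometres, because voxel height and width differ.
4. Report the distribution as the transgene's distance from the envelope, because position varies between cells.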